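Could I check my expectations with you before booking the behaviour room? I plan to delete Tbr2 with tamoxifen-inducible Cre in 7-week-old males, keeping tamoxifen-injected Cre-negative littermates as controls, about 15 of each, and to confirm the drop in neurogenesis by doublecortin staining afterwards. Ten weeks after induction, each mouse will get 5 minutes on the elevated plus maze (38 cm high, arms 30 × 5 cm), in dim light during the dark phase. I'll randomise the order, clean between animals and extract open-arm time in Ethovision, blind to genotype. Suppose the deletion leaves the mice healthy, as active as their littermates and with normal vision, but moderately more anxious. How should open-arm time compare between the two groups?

Let's start with what the maze measures. A mouse weighs its urge to explore against its aversion to exposed space, so greater anxiety should shift its time towards the closed arms.

We might worry that a less active mouse would also reach the open arms less often, and so merely look anxious. That would need a real difference in movement between genotypes, and we've stipulated equal activity, good health and normal vision. Distance travelled and closed-arm entries from the same videos will let us check it.

We could also lose the effect if controls hardly ventured out, leaving no room for a decrease. They would have to sit near zero, which is unlikely on a first exposure in dim light during their active phase. As for tamoxifen, both groups receive it and have ten weeks to recover, so lingering drug effects should contribute little to the difference.

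We should therefore expect the Tbr2-deleted mice to spend less time in the open arms than their Cre-negative littermates, probably with a smaller proportion of open-arm entries and similar closed-arm entries. Individual scores will overlap, and 15 per group could leave a moderate effect short of significance, but the design is sound and you can book the room.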